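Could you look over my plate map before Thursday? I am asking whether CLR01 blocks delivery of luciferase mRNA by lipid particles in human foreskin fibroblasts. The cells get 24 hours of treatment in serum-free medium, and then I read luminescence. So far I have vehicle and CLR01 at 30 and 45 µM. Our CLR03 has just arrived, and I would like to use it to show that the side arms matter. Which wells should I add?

Most people would add CLR03 at 30 and 45 µM, but it may injure cells there and dim the signal, disguising a specific effect. Expect CLR01 to be tolerated through 50 µM and CLR03 only to roughly 16.7 µM.

That limit is tentative, so titrate both under your conditions, requiring MTT and nuclear counts of at least 90% of vehicle. Add matched pairs where both pass, probably 5 and 15 µM. Judge your original doses against vehicle with parallel viability wells, and call side-arm dependence untested beyond CLR03's limit.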